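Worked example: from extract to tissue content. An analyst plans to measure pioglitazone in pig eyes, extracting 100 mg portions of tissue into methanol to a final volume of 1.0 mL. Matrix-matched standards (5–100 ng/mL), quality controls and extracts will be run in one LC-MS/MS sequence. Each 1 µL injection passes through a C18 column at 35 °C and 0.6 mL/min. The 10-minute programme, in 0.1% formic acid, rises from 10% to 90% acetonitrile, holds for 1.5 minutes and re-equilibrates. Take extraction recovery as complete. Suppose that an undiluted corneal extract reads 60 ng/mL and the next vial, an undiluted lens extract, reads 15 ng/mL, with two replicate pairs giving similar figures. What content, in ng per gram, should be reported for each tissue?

The drug begins in 100 mg of tissue and, with complete recovery, ends up entirely in 1.0 mL of extract. Because that is the final volume, tissue water needs no further correction. Pioglitazone is reasonably stable in methanol and far below its solubility limit at these concentrations, so little should degrade, precipitate or stick to the vial while waiting.

Next, 1 µL passes through the needle, valve and column. Some drug could stay behind and appear in the following run, which matters because lens follows the more concentrated cornea. To supply the whole lens reading, however, carryover would have to be 15/60, or 25%. Even a tenth of that reading would require 2.5%. A working autosampler typically carries over roughly 0.1% or less, equivalent here to 0.06 ng/mL, and even a poor 1% would add only 0.6 ng/mL. The corneal injection contains just 60 pg, and pioglitazone, protonated in formic acid, should elute well before the 90% acetonitrile hold finishes washing the column. Replicate pairs in the same order would reproduce carryover, so the reassurance comes from these magnitudes. A blank after the top standard would document it.

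At the ion source, co-eluting tissue components could suppress the signal. Standards matched to each tissue experience essentially the same suppression, so calibration accounts for it. Both readings lie within the 5–100 ng/mL range, and the injection volume cancels because standards and samples are injected alike.

Tissue content is therefore the extract concentration multiplied by 1.0 mL and divided by 0.100 g. The analyst should report 600 ng/g for cornea and 150 ng/g for lens, on the basis of the tissue as weighed, with no carryover correction.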